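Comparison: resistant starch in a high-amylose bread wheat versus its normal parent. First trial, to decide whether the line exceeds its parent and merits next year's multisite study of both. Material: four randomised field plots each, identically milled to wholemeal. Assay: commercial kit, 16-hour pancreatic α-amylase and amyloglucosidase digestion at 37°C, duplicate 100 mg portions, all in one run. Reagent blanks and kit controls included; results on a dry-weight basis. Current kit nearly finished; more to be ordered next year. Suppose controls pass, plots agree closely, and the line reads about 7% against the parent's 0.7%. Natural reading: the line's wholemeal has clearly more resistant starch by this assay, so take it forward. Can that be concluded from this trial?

The decision requires a difference that belongs to the line and is too large to be explained by field or assay variation.

Replication comes first. Duplicate portions measure only subsampling and analytical scatter, so the true sample size is four plots per genotype. Those plots are randomised and agree closely, which makes field position an implausible explanation for a tenfold difference.

The parent's low value is the next concern, since relative precision worsens near the bottom of the assay's range. A 100 mg portion contains roughly 0.7 mg of resistant starch, against 7 mg for the line. Even if the parent's true value were double its reading, a fivefold gap would remain. Dry-weight reporting removes moisture differences, while the blanks and passing controls count against reagent background or generally failed digestion.

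Sample preparation could also matter. Identical milling need not give identical particle sizes if the grains differ in hardness, and particle size affects digestion. However, any such difference is a property of the wholemeal each genotype yields under the same process, which is what is being compared. Likewise, baking would alter resistant starch, but the claim concerns wholemeal by this assay and makes no prediction about bread.

The change of kit remains. A new lot could shift absolute readings next year, but all the present samples share one run, so it cannot affect this comparison. Next year's study includes both genotypes and will therefore supply its own comparison. Whether the advantage holds in other environments is unmeasured, and is the purpose of that study.

On the supposed results, the conclusion holds. The line's wholemeal has clearly more resistant starch than its parent's by this assay, and the line should go forward to the multisite study.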